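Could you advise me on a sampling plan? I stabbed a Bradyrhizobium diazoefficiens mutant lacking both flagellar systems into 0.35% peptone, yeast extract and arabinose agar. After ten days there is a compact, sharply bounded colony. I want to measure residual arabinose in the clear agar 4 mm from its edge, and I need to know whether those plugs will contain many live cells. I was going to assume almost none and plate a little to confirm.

Your assumption is sound. Clear soft agar is misleading when cells can swim into it: around motile Bradyrhizobium, it can hold about 10⁷ CFU/ml at 4 mm beyond the visible edge. Your mutant has no flagella, so its cells stay near the stab and that figure does not apply. Take the plugs with a sterile tool, avoiding the colony and any surface moisture. Disperse 100 µl of agar in 900 µl of sterile diluent, spread 100 µl, and expect few or no colonies. Then run the arabinose assay as planned.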